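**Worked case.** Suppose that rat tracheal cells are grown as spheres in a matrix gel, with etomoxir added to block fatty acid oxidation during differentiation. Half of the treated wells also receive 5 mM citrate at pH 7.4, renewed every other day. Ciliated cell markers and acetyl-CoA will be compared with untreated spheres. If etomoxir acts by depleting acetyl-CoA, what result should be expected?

The added nutrient is being treated purely as a refill. Yet the products of a pathway often act on the process they supply, and an intended cure can then reproduce the original fault.

Here citrate might raise acetyl-CoA while holding the markers down, leading the investigator to reject a correct hypothesis. In mouse airway cultures, citrate or acetate alone can block differentiation at 5 mM despite pH adjustment. Feedback on oxidation is a possible explanation. Findings are not uniform across laboratories, and in rat spheres this remains a suspicion.

Recovery can thus be expected only if citrate itself is tolerated. Add citrate-only wells, match sodium, and examine their markers in three independent cultures before assaying metabolites. If they fall as low as with etomoxir, call the rescue uninformative and titrate downward.

Next, ask whether restricting cytosolic acetyl-CoA imitates etomoxir. Block the citrate exporter SLC25A1 and ATP citrate lyase in separate wells. Ciliation can decline under such treatment, but accept an unchanged count only after verifying reduced histone acetylation and trying knockdown or BMS-303141.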